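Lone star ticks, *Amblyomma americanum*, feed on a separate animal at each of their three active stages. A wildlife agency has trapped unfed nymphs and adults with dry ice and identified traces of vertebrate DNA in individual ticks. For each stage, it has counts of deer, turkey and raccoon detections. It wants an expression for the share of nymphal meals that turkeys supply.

Adults have fed twice. Larval host DNA can survive both molts and rival nymphal DNA in detection frequency, so lone detections may be larval and pairs may be genuine.

Let f be the larval fraction of adult detections. Turkey's share in adults mixes its larval share L, measured in nymphs, with its nymphal share N. Assuming comparable cohorts and detectability, A = fL + (1 − f)N, so N = (A − fL)/(1 − f).

Vary f widely, excluding negative shares, and keep conclusions that always hold. Evidence from *Ixodes ricinus* is mixed, so check carryover in adults reared on two known bloods.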